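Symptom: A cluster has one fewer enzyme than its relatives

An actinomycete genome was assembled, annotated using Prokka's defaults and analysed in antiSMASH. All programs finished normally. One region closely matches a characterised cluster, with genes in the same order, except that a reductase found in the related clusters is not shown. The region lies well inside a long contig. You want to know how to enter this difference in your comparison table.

Repeat the antiSMASH analysis on the plain assembly before recording a loss:

`antismash --taxon bacteria --genefinding-tool prodigal --cb-knownclusters --output-dir recheck assembly.fna`

**Possible cause:** Prokka gives RNA predictions priority over overlapping protein genes, regardless of strand. A spurious tRNA can thus erase the reductase from the file antiSMASH reads. Switching on gene finding while keeping that file will not help, as it applies only to records with no annotated genes.

**Confirmation:** Look for a tRNA sitting alone where the reductase belongs, and search the Prokka log for an excluded coding sequence there. A full-length frame with close homologues at the same position favours the reductase. Doubt the tRNA if it runs antisense inside that frame, has mismatched stems and has more typical counterparts elsewhere in the genome.

**What to enter:** If these checks support the gene, write "present with an annotation conflict". This proves neither that the enzyme works nor that the tRNA is false. If nothing returns, search with tblastn, entering "disrupted" for a broken copy and "absent" if the DNA holds none.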